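How rested is a resting control? In some hybrid mice, sound hardly weakens transmission at a synapse in the hearing pathway, probably because rapid spontaneous firing has weakened it beforehand. When a system provides its own stimulus, the experimenter's contribution looks small.

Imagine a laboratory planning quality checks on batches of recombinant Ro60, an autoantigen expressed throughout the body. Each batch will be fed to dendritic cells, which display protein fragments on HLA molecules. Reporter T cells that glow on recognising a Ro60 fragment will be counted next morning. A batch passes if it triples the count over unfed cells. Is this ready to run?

Here too, the control could be stimulating itself, which would leave less room for a rise. Homemade Ro60 is the counterpart of spontaneous firing, and the test batch that of the sound. Perfectly good protein could be thrown away.

The plan needs a pilot. Dendritic cells may present their own Ro60, so a correctly working reporter can glow without added protein and miss the threshold. How often this happens is unknown. Treat both unfed and fed cells with an HLA-blocking antibody or a matched control antibody, each at 10 µg/mL. A strong, blockable signal from unfed cells is the warning. Alongside, try monocytes from the same donor. They are less sensitive but may be quieter, and if they show a clear, blockable rise with added Ro60, use them to grade the batches.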